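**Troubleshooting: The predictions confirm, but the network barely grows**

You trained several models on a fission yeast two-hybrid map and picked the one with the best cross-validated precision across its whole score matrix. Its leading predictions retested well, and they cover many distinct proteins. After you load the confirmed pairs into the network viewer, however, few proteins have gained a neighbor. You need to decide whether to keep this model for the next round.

**Likely cause.** The model may be nominating proteins paired with themselves. These pairs have a much higher base rate than others, and true homodimers retest well, so both validations reward them. Broad coverage is no reassurance, since every self-pair brings another protein.

**Check.** Count rows with identical identifiers in each model's top predictions, held-out hits and confirmations. If they are rare in every list, look elsewhere for the cause.

**Fix.**
1. Mask the diagonal and training pairs for all models, and delete self-interactions from the held-out positives.
2. Refill each list to its original length, then recalculate precision and precision-recall area. The size of any drop cannot be assumed, so measure it.
3. Split the existing retests into self-pairs and other pairs. For each, give counts and positives/(positives + negatives) with a confidence interval. List autoactivators and failed tests apart.
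4. If few pairs of different proteins were tested, assay the reranked list alongside positive and random references.

**Decision.** Prefer this model for partner finding only if it still leads after masking. Otherwise, credit its lead to homodimer prediction, which may be useful separately.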